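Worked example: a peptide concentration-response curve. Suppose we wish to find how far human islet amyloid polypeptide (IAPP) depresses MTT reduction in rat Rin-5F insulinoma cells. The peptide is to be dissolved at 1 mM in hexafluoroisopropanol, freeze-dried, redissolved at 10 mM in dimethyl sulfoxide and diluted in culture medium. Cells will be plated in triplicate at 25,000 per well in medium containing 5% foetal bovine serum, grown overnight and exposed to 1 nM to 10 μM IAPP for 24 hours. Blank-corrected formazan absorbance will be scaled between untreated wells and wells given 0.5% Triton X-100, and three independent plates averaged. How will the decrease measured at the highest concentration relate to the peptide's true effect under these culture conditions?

The solvent is worth checking first, because your untreated wells lack it. Diluting a 10 mM stock to 10 μM leaves 0.1% DMSO, and freeze-drying should remove essentially all the hexafluoroisopropanol. DMSO generally needs to approach roughly 0.5 to 1% or more to depress this readout substantially over a day. I would expect a few percent at most here, which would matter only if IAPP did almost nothing. A matched vehicle well is easy to add but is unlikely to change the result.

The MTT method was developed for measuring growth and survival of cultured mammalian cells. It relies on cells reducing enough dye to measure, on signal remaining below saturation and, when used to count survivors, on formazan yield per cell staying constant. Rin-5F cells at 25,000 per well should meet the first two conditions, and Triton supplies a sensible floor near zero. An amyloid-forming peptide can break the third, because it can alter metabolism and formazan trafficking in living cells. That could be a large discrepancy if you reported percentage killed. Your stated quantity, however, is depression of MTT reduction, so those changes belong to the effect you want.

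Concentration-response methods also usually assume a freely dissolved compound, whereas human IAPP aggregates in medium and interacts with serum proteins. The solvent pretreatment reduces pre-existing seeds, and subsequent aggregation and binding in 5% serum are part of the culture conditions you specified. They could shift potency in another medium without biasing this measurement.

The decrease at 10 μM should therefore be a fair estimate of IAPP's true effect on MTT reduction under these conditions, with negligible inflation from DMSO. Report it as loss of MTT reduction at a nominal 10 μM over 24 hours, without converting it to cell death.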